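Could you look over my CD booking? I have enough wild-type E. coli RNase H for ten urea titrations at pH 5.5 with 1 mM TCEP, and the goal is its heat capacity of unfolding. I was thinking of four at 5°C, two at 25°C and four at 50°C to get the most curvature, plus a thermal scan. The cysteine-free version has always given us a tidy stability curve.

A quick fit to that design would put ΔCp about a quarter too low while looking flawless. The wild type's apparent ΔG reaches a plateau below 15°C, so the 5°C value would sit roughly 1 kcal/mol above the proper curve and flatten it. Three temperatures always fit three parameters, leaving nothing to alert you. The effect depends on a single cysteine and persists with TCEP and overnight incubation, so the cysteine-free curve is no reassurance.

1. Spend your ten titrations on duplicates at 15, 25, 35, 42 and 50°C, provided the protein stays soluble and retains a native baseline. This change matters most.

2. Give the cold samples at least a night to equilibrate. If warm ones aggregate, incubate them more briefly and confirm that two incubation times give midpoints within about 0.1 M.

3. Fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] using kelvin. Here Ts is the temperature of maximum stability, and ΔHs is the unfolding enthalpy at Ts.

4. Test the lower limit by leaving out 15°C and predicting it from the rest. Keep it if it agrees within replicate and prediction uncertainty. Treat any colder melts you add later the same way, excluding and reporting a range that deviates systematically. When a plateau is responsible, ΔCp climbs and then steadies as the cutoff rises.

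5. Use the thermal midpoint as a ΔG = 0 point only if cooling restores at least about 80% of the CD signal. Expect the wild type to fail this requirement at pH 5.5.

6. Resample replicates within each temperature and refit repeatedly for an error estimate. That interval cannot expose a wrong model, so also inspect residuals and report ΔCp at each cutoff.

The plateau is attributed to a breakdown of two-state behavior, but its mechanism is unknown. Do not interpret it as extra stability.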